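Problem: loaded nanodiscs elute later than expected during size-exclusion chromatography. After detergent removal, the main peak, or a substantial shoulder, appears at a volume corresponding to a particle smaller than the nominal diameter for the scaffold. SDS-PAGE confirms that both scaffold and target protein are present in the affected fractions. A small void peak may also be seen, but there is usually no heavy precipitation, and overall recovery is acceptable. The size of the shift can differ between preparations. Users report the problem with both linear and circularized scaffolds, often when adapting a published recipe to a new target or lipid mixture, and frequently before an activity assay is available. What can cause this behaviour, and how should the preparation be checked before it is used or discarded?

The likeliest cause is too little lipid per disc. Underfilled particles are smaller or distorted, and even circularized scaffolds can collapse inward. Late elution alone is no reason to discard a preparation.

Consider these causes in order:

1. The effective lipid ratio is too low. Recipes transfer poorly when lipid area or target footprint changes, while inaccurate stocks, incomplete solubilization and adsorption to beads add variability. Assay the stock, dissolve it fully, standardize bead additions and titrate lipid.
2. The particles interact with the resin. Suspect this if the peak tails or shifts with buffer composition. Use 150 to 300 mM NaCl, clean the column or try another matrix.
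3. The expected position is wrong. SEC reports hydrodynamic size, and a flat disc behaves as a sphere smaller than its diameter. Compare with well-characterized empty discs on the same column.
4. The target has formed lipid-poor complexes with scaffold, or merely coelutes with it. If extra lipid does not help, try slower detergent removal or another detergent. Also check the gel for clipped scaffold, which makes smaller discs and should be replaced.
5. The discs hold an extra copy of the target. In a tight circularized belt, a second copy with little bulk outside the membrane may displace enough lipid to make the particle more compact. If you need single copies, lower the target to scaffold ratio.

Start by running standards and reference discs, then reinject the suspect fraction and measure it by DLS or mass photometry. Normal size with late elution points to the column or calibration. If the particles really are small, assemble trial batches at 0.75, 1, 1.25 and 1.5 times the original lipid. A peak that moves earlier and sharpens supports underfilling, while a growing void indicates excess.

Before use, confirm that scaffold copurifies through a tag unique to the target, and measure lipid per scaffold by phosphate assay in phosphate-free buffer. Empty MSP1D1 discs hold about 60 to 65 POPC per scaffold, and loaded ones fewer. Elution volume and total mass may not reveal copy number, so keep peaks separate and estimate it for each as twice the target to scaffold molar ratio on a calibrated gel. Without an activity assay, assess folding by ligand binding or thermal unfolding against an empty-disc control.

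Keep preparations that are homogeneous, adequately lipidated and unchanged after several days at 4 °C. Remake lipid-poor or unstable ones, especially for functional work.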